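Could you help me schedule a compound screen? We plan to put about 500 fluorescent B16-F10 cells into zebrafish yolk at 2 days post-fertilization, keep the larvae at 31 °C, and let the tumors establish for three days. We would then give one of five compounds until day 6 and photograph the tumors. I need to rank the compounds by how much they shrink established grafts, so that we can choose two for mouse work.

Your ranking depends on keeping the control grafts alive. B16 in yolk at 31 °C grows until day 3, falls sharply by day 4 and declines through day 6. Your dosing starts just as that loss begins, so even an inactive compound would appear to shrink tumors, and dwindling controls would leave little room to separate the candidates.

1. Check the time course in your own fish, since labs get differing results. Inject yolk and perivitelline groups, hold both at 31 °C, and image daily without presuming a peak. If the cells grow only in the perivitelline space, screen there.
2. For a yolk screen, find a dexamethasone dose the larvae tolerate, both alone and with each compound. Dexamethasone prevents the sharp fall and leaves more tumor cells on days 5 and 6.
3. Give it on the same schedule to all five compound groups and to a reference group that receives no test compound, starting before the fall is due. Keep a vehicle-only group as well, to show the unprotected course.
4. Photograph each larva every day from day 0 to day 6. Multiply projected tumor area by mean fluorescence, calibrate to cell number, and divide by that larva's day 0 value.
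5. Where burden peaks, calculate growth as peak/initial and persistence as final/peak. Otherwise, use final/initial. Tally distant foci separately, because surviving cells can spread while the total shrinks.
6. For the ranking, compare each compound group's change from day 3 to day 6 with that of the dexamethasone reference group.

Dexamethasone probably works by restraining host immunity, although that is unproven and it could act on the tumor cells themselves. Describe your results as compound activity in the presence of dexamethasone, and advance the two tolerated compounds that reduce burden most against that reference.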